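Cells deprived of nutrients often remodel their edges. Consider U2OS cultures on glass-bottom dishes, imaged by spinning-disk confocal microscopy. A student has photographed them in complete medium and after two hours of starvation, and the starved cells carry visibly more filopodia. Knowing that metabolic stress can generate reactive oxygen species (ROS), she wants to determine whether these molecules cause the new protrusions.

Most people would first add an antioxidant such as propyl gallate and expect fewer filopodia. At 20 µM, however, it increases their number in starved cells, without lengthening them or affecting fed cells. The likely reason is that membrane NADPH oxidases release superoxide outside the cell. Propyl gallate mimics superoxide dismutase, converting this poorly permeant species into H₂O₂, which enters and signals. Tempol could behave similarly. A sound test therefore removes H₂O₂ itself.

1. Visualize actin with LifeAct, because overexpressed fascin can inflate counts. Leave out antioxidant antifade additives, which can dampen the response.
2. Rinse twice, then starve for two hours in glucose-free DMEM containing 20 mM HEPES and 5 mg/mL BSA. Include a glucose add-back control, as serum is also withdrawn.
3. Perform the central comparison by starving cells with and without 60 µg/mL catalase. Heat-inactivated enzyme provides a useful control.
4. Incubate fed cells for two hours with and without 0.2 mM H₂O₂.
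5. If propyl gallate is included, apply it to fed cells, starved cells and starved cells with catalase, keeping ethanol constant.
6. Measure number and length separately. Using each independent experiment's mean counts, calculate the fraction inhibited as (starved − starved with catalase) / (starved − fed).

A fraction near one means that catalase removed almost all the induction. If added peroxide also reproduces the response, H₂O₂ mediation is supported, and cancellation of the propyl gallate enhancement adds weight. Since catalase remains outside cells, suppression indicates an extracellular pool, while failure leaves intracellular ROS possible.

The supporting evidence is confined to one cell line at single doses, so measure the enhancement yourself. The oxidase source and dismutase mechanism are inferred, and propyl gallate might also yield H₂O₂ by oxidizing in medium. In other cells, find an effective, nontoxic peroxide dose and verify that catalase blocks it.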